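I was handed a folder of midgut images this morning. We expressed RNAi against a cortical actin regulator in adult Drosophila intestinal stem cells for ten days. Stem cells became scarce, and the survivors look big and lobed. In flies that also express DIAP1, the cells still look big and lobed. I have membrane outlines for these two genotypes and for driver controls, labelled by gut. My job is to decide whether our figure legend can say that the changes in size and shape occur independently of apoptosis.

My first impulse is to say yes, but that assumes DIAP1 leaves morphology alone. It can enlarge these cells by itself, even without changing their number, and larger cells tend to be more convoluted whatever their genotype. DIAP1 could therefore produce both things I am seeing. The most important genotype is missing from my folder.

I will set up DIAP1 alone alongside the other three and image them at the same age. I will count stem cells too, since reduced loss would confirm that DIAP1 works.

For each cell I need area, aspect ratio (major/minor axis) and form factor (4π × area/perimeter²). Both lobes and elongation lower form factor, so aspect ratio will help me tell them apart.

Area distributions come first. If DIAP1 enlarges cells, only enlargement beyond that baseline supports an apoptosis-independent size effect. Similar sizes in the two DIAP1 groups would be inconclusive.

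Next I will plot form factor against area and calculate Spearman correlations by genotype. If they are related, I will choose an area range all four share, check that sizes within it are similar, and report cell counts, since large control cells may be rare. Subtracting the DIAP1-only mean is unsafe because the knockdown may strengthen the relationship.

Within that range, I will run Mann–Whitney tests on gut medians. RNAi plus DIAP1 against DIAP1 alone tests persistence, and against RNAi alone tests rescue. I could also fit `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)` and take contrasts at shared areas. Then I will vary the cutoffs and report unadjusted results too, because enlargement may be a real part of the phenotype.

If size-matched RNAi cells are similarly deformed with and without DIAP1, and more deformed than DIAP1-only cells, I can write that apoptosis is probably not the main cause. Other death pathways would remain possible.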